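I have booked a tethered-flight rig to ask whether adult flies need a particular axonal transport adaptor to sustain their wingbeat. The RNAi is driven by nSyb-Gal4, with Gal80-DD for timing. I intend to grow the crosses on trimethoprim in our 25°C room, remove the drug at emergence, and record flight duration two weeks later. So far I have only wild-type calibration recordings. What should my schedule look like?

Allow about three weeks for rearing at 18°C on 1 mM trimethoprim, then give newly emerged adults plain food at 25°C. Treat control-RNAi flies identically. In your warm room, Gal80-DD would restrain the driver incompletely despite the drug, and poor flight could reflect a badly built motor circuit.

Before using the rig, compare climbing on day 1 and look for axonal cargo accumulations in larvae and new adults. Early defects point to developmental knockdown. Make these checks even if emergence is normal and a reporter stays dark, because neither excludes leak.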